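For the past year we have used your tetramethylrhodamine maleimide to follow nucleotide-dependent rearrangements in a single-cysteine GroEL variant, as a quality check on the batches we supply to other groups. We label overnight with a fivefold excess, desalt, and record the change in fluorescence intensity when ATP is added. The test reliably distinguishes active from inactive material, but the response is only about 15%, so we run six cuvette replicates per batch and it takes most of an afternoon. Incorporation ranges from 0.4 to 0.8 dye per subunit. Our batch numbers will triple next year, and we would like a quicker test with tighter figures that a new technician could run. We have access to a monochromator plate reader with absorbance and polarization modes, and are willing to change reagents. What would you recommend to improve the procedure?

I would switch to an NADH-coupled ATPase assay in your plate reader, which eliminates labeling and its variability.

Start with 2 µM GroEL subunits in 50 mM Tris pH 7.5, 50 mM KCl, 10 mM magnesium chloride, 1 mM phosphoenolpyruvate, 0.3 mM NADH and 10 U/mL each of pyruvate kinase and lactate dehydrogenase. Add 1 mM ATP and follow absorbance at 340 nm for 15 minutes at 25 °C.

Run triplicates with and without a twofold excess of GroES, which should roughly halve the rate, confirming functional coupling. Include a blank without GroEL and a frozen reference batch, and set acceptance limits using batches your present test passed and failed.

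If recipients need proof of folding activity, add malate dehydrogenase refolding. If they label the cysteine, check it with Ellman's reagent after removing reductant.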